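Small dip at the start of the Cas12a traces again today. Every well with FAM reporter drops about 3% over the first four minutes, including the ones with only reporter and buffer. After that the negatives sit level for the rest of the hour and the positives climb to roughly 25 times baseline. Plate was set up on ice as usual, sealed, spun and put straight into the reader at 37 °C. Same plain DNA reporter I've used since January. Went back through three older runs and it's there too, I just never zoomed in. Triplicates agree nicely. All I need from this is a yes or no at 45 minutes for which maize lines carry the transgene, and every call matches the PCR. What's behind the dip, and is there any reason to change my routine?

The dip is almost certainly the plate warming from ice to 37 °C, and there's no reason to change your routine. FAM fluorescence depends on temperature, and if your buffer is Tris, its pH falls on warming, which dims FAM a little more. Seeing it with only reporter and buffer shows that it doesn't involve Cas12a.

A 3% shift that ends by four minutes won't affect a 45-minute call on positives at 25 times baseline, and your agreement with PCR bears that out. If you ever want initial rates, warm the plate first and start the reaction by adding target. For scoring maize lines, carry on as you are.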